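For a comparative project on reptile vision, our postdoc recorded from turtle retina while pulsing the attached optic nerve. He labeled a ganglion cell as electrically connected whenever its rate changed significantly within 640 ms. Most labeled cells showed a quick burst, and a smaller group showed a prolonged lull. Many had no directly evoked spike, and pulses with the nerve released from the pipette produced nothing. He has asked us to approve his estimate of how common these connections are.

The estimate pools two responses that may have different causes, and it could be much too high. A burst can outlast gap-junction blockade even when the lull is abolished. Driving the nerve may temporarily make cells easier to fire, and that could happen without a direct spike or any response to the empty pipette.

He should give bursts and lulls their own columns. Using cells above 1 Hz, he should compare each phase with the 320 ms preceding the pulse, then repeat the measurement on those cells in 100 µM meclofenamic acid. A vanished lull shows that the blocker reached the circuit. Bursts that remain cannot be counted as evidence of connections. If the lull also disappears in a separate treatment with 100 µM picrotoxin and 1 µM strychnine, coupled inhibitory amacrine cells are a likely route.

The basis for this advice is narrow and comes from salamander, so his paired recordings must settle what happens in turtle. Persistent bursts would make an intrinsic change plausible without excluding partial blockade, chemical synapses or efferent input.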